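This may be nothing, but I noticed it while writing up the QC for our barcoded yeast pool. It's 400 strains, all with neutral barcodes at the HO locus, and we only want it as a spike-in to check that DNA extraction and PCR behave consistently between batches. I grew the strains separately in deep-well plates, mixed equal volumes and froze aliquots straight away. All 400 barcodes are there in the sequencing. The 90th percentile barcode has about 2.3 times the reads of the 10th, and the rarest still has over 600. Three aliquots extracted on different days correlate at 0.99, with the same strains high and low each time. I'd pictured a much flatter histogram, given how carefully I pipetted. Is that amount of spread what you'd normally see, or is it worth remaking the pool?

That spread is normal, and I'd keep the pool. A 2.3-fold range between the 10th and 90th percentiles is good for 400 strains grown separately and mixed by volume. Equal volumes don't contain equal cell numbers, because deep-well cultures differ in aeration and final density, and yeast settles quickly. Barcodes can also amplify with slightly different efficiencies, so even perfect pipetting wouldn't give a flat histogram.

For a spike-in, what matters is that the proportions are reproducible, and a correlation of 0.99 across three extraction days shows that they are. Even your rarest barcode, at over 600 reads, has only about 4% counting noise.

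Use the average proportions from those three aliquots as your reference profile. For each new batch, calculate each barcode's log2 ratio to that reference and track the standard deviation of those ratios, which is easier to interpret than a correlation. Comparisons among your three existing aliquots give you a first estimate of normal scatter. Thaw a fresh aliquot each time and vortex it well, and avoid regrowing the pool, since that would shift the proportions.

For the write-up, you could say: "All 400 barcodes were detected at more than 600 reads, with a 90th to 10th percentile ratio of 2.3 and a correlation of 0.99 across three independent extractions."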